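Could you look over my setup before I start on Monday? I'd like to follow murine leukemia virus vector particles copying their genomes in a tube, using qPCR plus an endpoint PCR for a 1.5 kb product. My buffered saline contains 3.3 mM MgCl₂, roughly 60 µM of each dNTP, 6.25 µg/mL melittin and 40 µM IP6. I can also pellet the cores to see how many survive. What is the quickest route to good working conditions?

A quick optimization by pelleting would favor sturdy cores that may make hardly any DNA. Your recipe lacks millimolar ribonucleotides, so expect the 1.5 kb band to be faint or missing. Add neutralized ATP to 6.7 mM, or use CTP at the same level, and leave magnesium and IP6 where they are. Extra IP6, GTP or UTP would boost core recovery without fully rescuing synthesis. Compare DNA yields with and without ATP after 10 hours at 37 °C. That check matters, since nobody can yet promise the effect in every buffer.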